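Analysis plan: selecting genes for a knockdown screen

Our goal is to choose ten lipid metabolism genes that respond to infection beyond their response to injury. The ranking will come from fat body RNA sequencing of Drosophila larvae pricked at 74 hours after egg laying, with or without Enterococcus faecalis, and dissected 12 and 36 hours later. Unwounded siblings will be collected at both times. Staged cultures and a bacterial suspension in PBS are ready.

The ranking requires undamaged fat body. Pricking these pressurized larvae in aqueous liquid regularly forces out fat body and gut, so we could end up screening genes that reflect organ damage. We will therefore dip the infection group in bacteria first and make all punctures under mineral oil. Every group, including unwounded siblings, will spend ten minutes in oil on ice before feeding resumes. Because support for oil is qualitative, a pilot will check extrusion and survival. Larvae with protruding tissue will be excluded, and genes ranked by the septic versus sterile contrast.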